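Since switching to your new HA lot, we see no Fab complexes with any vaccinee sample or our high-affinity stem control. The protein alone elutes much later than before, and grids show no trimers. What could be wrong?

The new lot is most likely monomeric HA, either because it never assembled or because it dissociated in storage. That explains the late elution and missing trimers, and many stem antibodies bind monomers poorly. Losing all vaccinee binding suggests it may also be misfolded or degraded, although small monomer complexes are easy to overlook.

In order of likelihood, I would check these causes:

- The trimerization domain may be missing or have been removed with the tag. Compare both lots' construct and processing records, and use material with the domain intact.
- Proteolysis may have clipped the protein. Run both lots on reducing SDS-PAGE, where uncleaved HA0 should appear around 70 to 80 kDa. Unexpected smaller bands call for replacement.
- Freezing, dilution or acid exposure may have damaged it. Try an unopened aliquot in TBS at pH 7.4, without refreezing.

The quickest check is that gel plus an ELISA or BLI comparison of both lots with your stem control and a conformational head antibody. Head binding alone suggests folded heads with a disrupted stem, while losing both suggests broader damage. Run an SEC standard too, to exclude a column change.

Hold your remaining vaccinee Fab and return to the old lot if possible. Send us the lot number, traces and gel, and request a replacement verified by SEC and stem antibody binding.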